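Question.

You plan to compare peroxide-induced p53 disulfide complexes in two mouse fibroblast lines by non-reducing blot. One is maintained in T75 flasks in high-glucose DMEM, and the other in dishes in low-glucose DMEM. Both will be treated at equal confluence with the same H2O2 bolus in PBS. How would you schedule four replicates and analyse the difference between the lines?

Model answer. The groups share a test but differ in prior nutrition. Metabolic states persist after the conditions that created them have gone, so history can pass for an inherent difference. Cultured rat visceral fat, for example, can appear deaf to a hormone simply because its donor fasted, probably through loss of a signalling protein.

Here the maintenance medium is the donor's diet, although the direction must be learned separately. In HEK293T cells, limited evidence shows that high glucose hides peroxide-induced p53 complexes, probably by powering their reduction, and that treatment in PBS fails to reveal them. If fibroblasts behave similarly, the first line will look falsely resistant in all four replicates. No analysis could separate line from medium.

The schedule should therefore start with both lines growing in 5.6 mM glucose DMEM, in matching vessels, and being treated in that medium. Pilot overnight against several days of adaptation. Split each line between high and low glucose to check the suspicion, with untreated and 200 µM diamide controls. Then run both lines together on four separate days, and compare their fractions of complexed p53 within the same glucose history.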